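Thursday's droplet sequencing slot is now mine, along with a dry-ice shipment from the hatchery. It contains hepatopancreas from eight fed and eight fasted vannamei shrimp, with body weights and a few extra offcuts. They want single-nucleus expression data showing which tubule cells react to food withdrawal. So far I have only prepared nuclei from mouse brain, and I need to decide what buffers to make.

The thaw will do my lysis for me. With the nuclei already loose, ordinary Tween buffer could destroy them, so I'm making salt-Tris with 0.01% BSA and no detergent (75 mM NaCl, 11 mM MgCl₂, 0.5 mM CaCl₂, 5 mM Tris, pH 7.5). I'll let 30 mg thaw in 1 mL on ice, give it one minute of scissors and one of pipetting, and go straight through the 40 µm and then the 20 µm filter. This hasn't been rigorously optimized, so tomorrow I'll check an offcut for unbroken nuclei under the microscope.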